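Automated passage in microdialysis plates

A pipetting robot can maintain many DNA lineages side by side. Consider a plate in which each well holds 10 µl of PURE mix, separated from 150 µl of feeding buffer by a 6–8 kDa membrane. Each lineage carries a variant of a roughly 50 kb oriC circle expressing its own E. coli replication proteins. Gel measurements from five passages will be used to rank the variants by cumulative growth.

Every well is a single pool of enzymes, where a truncated circle could outgrow its parent. A designer might therefore abandon plates for microfluidic droplets. That decision treats the appearance of truncated circles as fixed, whereas they are probably products of breakage and religation that suitable conditions can limit.

The most important provision is to prepare both the reaction stock and the feeding stock to give 8% (w/v) dextran 200,000 at all passages. Calibrate the robot for these viscous liquids. Load verified templates at 50 pM and incubate with shaking at 37°C for nine hours. For each well, calculate A = full-length supercoiled output/input, and program an A-fold dilution of the unpurified material. Rank lineages by total doublings, Σ log2 A.

Reserve matched wells without dextran for the entire run, since two passages may reveal no difference. Stable A values and no growing ladder of smaller species indicate that plates are adequate. Sequence the final samples, because origin mutations leave size unchanged. Experience is limited to one dextran formulation and short runs, so larger templates or extended campaigns require separate validation.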